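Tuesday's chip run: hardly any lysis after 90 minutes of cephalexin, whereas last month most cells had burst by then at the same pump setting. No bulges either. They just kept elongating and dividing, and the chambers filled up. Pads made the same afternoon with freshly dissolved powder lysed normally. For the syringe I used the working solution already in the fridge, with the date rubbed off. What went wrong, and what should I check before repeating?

The fridge solution is the likely culprit. Continued division means the cells saw too little active cephalexin, since even doses too low to lyse them normally block septation. Cephalexin degrades in solution, particularly in medium, and the pads show that your powder and cells were fine. Discard that tube once you've tested it, and use fresh drug for the repeat.

Check these in order:

1. Test the old solution. Add it and fresh drug at the same nominal concentration to exponential cultures, alongside a no-drug control, and look after 60 to 90 minutes at 37 °C. Include the syringe leftovers if you have them. Filaments or lysis with only the fresh drug confirms that the solution was degraded or made up wrongly.

2. If the old solution works, check the dilution into the syringe and then the delivery. The same pump setting gives a different flow with a different syringe diameter, and a leak, bubble or wrong valve position can keep drug from the cells. Run dye through the drug line and time its arrival in the chambers. At 1 µl/min, just 60 µl of dead volume costs you an hour.

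3. If dye arrives promptly, consider crowding or contamination. Packed chambers exchange medium poorly, although yours probably filled because the drug failed. Load sparsely from a fresh colony, use clean tubing, and streak the effluent on plates with and without cephalexin if division persists.

For the repeat, dissolve powder that morning, dilute it into medium just before filling the syringe, and prime the line right up to the chip. Put some of that same syringe medium on cells in a tube as a positive control. Division should stop within about one generation of the drug arriving, so if cells are still dividing after 30 to 40 minutes in rich medium, stop and check the flow.

For future runs, freeze dated, single-use aliquots of a 10 mg/ml stock in water.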